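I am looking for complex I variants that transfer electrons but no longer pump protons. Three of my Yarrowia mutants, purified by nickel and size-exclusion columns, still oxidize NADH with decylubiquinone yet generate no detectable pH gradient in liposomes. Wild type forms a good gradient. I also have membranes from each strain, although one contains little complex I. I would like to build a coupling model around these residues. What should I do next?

Your model requires the electron transfer to belong to complex I. Yarrowia also makes NDH2, an alternative dehydrogenase that reduces quinone without pumping protons and can persist through both columns. Inactive complex I plus NDH2 would look uncoupled. Carryover varies, so no fixed correction works. Remeasure with deamino-NADH (dNADH), which NDH2 essentially does not oxidize.

1. Examine every preparation by SDS-PAGE for an extra band near 60 kDa, and identify it by mass spectrometry. A homogeneous native gel does not exclude contamination.
2. Warm 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS to 32 °C.
3. Add 0.5 µg/mL enzyme and 200 µM decylubiquinone, with and without 1 µM piericidin A. Include wild type.
4. Initiate with 200 µM dNADH, and run matching NADH wells.
5. Fit the linear decrease in A340 minus A380. Calculate µmol/min/mg as |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path length in cm × enzyme in mg/mL).
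6. Compare the donors. Piericidin-insensitive turnover confined to NADH indicates NDH2. A dNADH rate that piericidin leaves unchanged and that equals inhibited wild type is background. This can be around 0.5 µmol/min/mg, but measure your own.
7. If the inhibited dNADH rate clearly exceeds background, test for resistance by titration. Simply subtracting it could discard real activity.
8. Measure content separately with 100 µM dNADH and 500 µM APAD⁺, including piericidin and, for membranes, alamethicin. Follow A400 minus A450, using 3.16 mM⁻¹ cm⁻¹. Never normalize a background-level quinone rate, since low content magnifies it into apparent turnover.

Repeat the liposome experiments with dNADH for variants that are convincingly active, using wild type at a similar turnover rate to check that pumping would be detectable. Inactive variants provide no evidence of uncoupling. Nor do they prove that a residue is catalytic, because an assembled enzyme may lack a functional N2 cluster. That claim needs spectroscopy or a structure.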